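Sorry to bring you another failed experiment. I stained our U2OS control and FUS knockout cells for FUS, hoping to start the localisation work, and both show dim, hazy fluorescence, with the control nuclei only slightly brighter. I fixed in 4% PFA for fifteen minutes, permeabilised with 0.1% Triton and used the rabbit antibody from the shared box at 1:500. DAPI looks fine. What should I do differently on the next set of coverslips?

I'd suspect the antibody first, since FUS should be brightly nuclear and your fixation is standard. Try a fresh one validated for immunofluorescence against a knockout, and run both lines with these changes:

- Test 1:100, 1:500 and 1:1,000 overnight at 4°C, keeping whichever best separates control from knockout.
- Permeabilise with 0.3% Triton for ten minutes to improve nuclear access, then block in 3% BSA for an hour.
- Omit the primary on one coverslip. Persistent haze implicates the secondary or autofluorescence.
- Stain another with a trusted rabbit nuclear antibody. If that's dim too, replace the secondary and check the imaging settings.

Image everything at the same exposure. If the lines still look alike, blot both to confirm that only the control expresses FUS. Include parental U2OS, since a control clone can show a band yet make much less than normal, and switch controls if yours is low.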